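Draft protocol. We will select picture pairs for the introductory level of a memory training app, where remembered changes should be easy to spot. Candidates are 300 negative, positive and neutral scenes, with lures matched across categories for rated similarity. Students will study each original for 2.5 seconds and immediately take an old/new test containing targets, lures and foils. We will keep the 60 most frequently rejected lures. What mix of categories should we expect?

Comments. One might fear that some categories simply have larger alterations, but the similarity matching addresses that.

My concern is selection on a number that has another contributor. The top of any such list fills partly with cases favoured by that contributor. Neuroscientists face this when estimating how strongly activity spreads from calcium recordings: animals with more recorded neurons can score higher with no difference in their brains.

Here, a forgettable original raises its lure's rejection rate. I would expect some tilt towards neutral scenes, though that extends a category average to individual pictures and needs checking. You could fill the easy level with pictures that players cannot recall, while discarding emotional pairs whose changes they readily notice.

Old/new testing gives the same credit for missing the original as for recognising a change. Scoring "similar" responses can reverse the order of emotional and neutral scenes, so revise as follows.

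1. Offer "old" for identical pictures, "similar" for those resembling a studied one, and "new" for wholly unfamiliar ones, using fixed instructions.
2. Include foils in all three categories.
3. Rank lures by their "similar" rate minus that of their category's foils, and keep the top 60.
4. Inspect "new" rates separately, treating high values as signs of failed retrieval.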